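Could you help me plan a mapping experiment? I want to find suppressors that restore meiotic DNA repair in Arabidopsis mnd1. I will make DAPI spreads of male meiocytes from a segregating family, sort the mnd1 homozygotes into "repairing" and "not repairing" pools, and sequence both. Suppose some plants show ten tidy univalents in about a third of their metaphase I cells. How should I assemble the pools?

The usual approach sorts plants by metaphase I appearance, which could have you mapping a mutation that leaves repair defective. In Arabidopsis mnd1 dmc1 males, a large minority of first-division cells show apparently intact univalents, yet almost every second-division cell has fragments.

Before pooling, score each candidate for fragments and chromatid links at anaphase II, once sisters have separated, alongside wild type and the single mutants. Clean cells indicate repair only if breaks formed. Keep any plant with nearly all its anaphase II cells fragmented out of the "repairing" pool.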